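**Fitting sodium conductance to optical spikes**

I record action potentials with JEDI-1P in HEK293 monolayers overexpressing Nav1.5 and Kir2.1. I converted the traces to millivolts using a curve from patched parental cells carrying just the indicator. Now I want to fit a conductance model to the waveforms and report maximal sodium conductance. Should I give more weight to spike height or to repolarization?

**Best answer**

Fix the voltage axis before choosing weights. Kir2.1 shrinks the JEDI-1P response, typically by a sixth to a third, and moves its midpoint positive. This happens even at clamped voltages and requires no potassium flow. Your model would absorb those optical errors into its conductances.

Recalibrate in isolated cells of the spiking line, with Kir2.1 expression matching the monolayers. Step from −120 to +80 mV, normalize to −120 mV, and fit F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)) for each cell's amplitude A, midpoint Vh and slope factor k. Distrust almost flat curves.

With ΔF = F(−120) − F(+80), your loss is 1 − ΔF(spiking line)/ΔF(parental). Also plot ΔF against current density at −120 mV. If it falls appreciably across your expression range, one curve cannot serve every cell.

In that case, consider rEstus2s-A79W, which is nearly resistant but slightly slower than its parent, or rebuild with Kir2.2 and verify resting potential and sensor response. Fit your model after converting with the matched calibration.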